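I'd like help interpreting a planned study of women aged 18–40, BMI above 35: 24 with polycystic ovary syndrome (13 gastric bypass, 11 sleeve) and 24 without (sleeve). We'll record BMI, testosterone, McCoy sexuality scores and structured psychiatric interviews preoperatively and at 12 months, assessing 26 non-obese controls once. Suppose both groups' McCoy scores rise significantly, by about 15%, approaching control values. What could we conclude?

You could conclude that self-reported sexual function improved in the year after bariatric surgery, in women both with and without PCOS, to levels approaching those of non-obese women.

Only the PCOS group includes bypass patients, but that is unlikely to change this reading. Each woman is compared with her own baseline, and the group without PCOS improved with sleeve alone. Both operations also produce substantial weight loss at 12 months, roughly 25–35%, with a modest difference between them. For bypass to explain the whole PCOS result, those 13 women would need to improve by roughly 28% while the 11 sleeve patients gained nothing, despite broadly similar weight loss.

Report each group's mean change and the difference between groups with confidence intervals, since 24 per group cannot establish identical benefit. Describe the improvement as following surgery, because there is no untreated group followed over time. Relating score changes to BMI, testosterone and psychiatric diagnoses can then suggest which pathways deserve further study.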